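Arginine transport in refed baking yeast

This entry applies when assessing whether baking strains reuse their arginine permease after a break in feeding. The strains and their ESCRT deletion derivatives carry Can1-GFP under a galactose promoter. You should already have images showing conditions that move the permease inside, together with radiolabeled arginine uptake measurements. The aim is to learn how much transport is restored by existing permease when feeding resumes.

1. Induce with galactose for about 90 minutes, then chase with glucose for 20. Do not substitute the customary cycloheximide chase. The drug blocks detectable recycling of the uracil permease Fur4 and could likewise hide Can1 reuse.
2. Measure starting uptake, then apply your internalization conditions until the rim disappears, so that any return is visible.
3. Resume feeding in two portions, adding 0.1 mg/ml cycloheximide to just one. The block is known for Fur4 in vps37Δ, so its effect on Can1 needs this direct test.
4. Run carbon-starved vps37Δ cells carrying Fur4-GFP alongside, because they should recover on glucose only without the drug. Strains with intact sorting may destroy their cargo and make unsuitable positive controls.
5. Image and assay at about 3, 10, 30 and 60 minutes. Report 100 × uptake / starting uptake, judging reuse from the untreated portion, where return remains possible.
6. If the drug blocks Can1 return, use it to investigate strains that clear Can1 slowly in arginine. Slow loss in cycloheximide suggests impaired internalization, while normal loss suggests increased recycling. Check surface ubiquitination too, because the triggers differ.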